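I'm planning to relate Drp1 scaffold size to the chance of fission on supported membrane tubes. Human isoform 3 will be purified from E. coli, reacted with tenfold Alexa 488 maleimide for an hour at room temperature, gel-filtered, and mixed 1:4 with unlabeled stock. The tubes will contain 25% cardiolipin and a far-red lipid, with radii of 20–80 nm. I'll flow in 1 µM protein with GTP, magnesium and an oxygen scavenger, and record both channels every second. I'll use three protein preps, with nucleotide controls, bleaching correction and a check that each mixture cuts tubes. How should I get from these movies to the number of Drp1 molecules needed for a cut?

Converting scaffold brightness into molecules assumes that labeled and unlabeled Drp1 assemble in the ratio you mixed them. Bleaching is already covered, and your nucleotide controls should expose breaks caused by light or flow. Radius will strongly affect fission, but the lipid channel lets you estimate it for each tube.

The labeling is less secure. Drp1 has several native cysteines, and tenfold maleimide for an hour could modify enough of them to impair assembly or GTPase activity, though results with labeled Drp1 differ between labs. Your cutting check would pass either way, because 0.8 µM untouched protein can probably cut tubes alone. If labeled molecules are partly excluded, a large scaffold will look small. If they join but work poorly, scaffolds may need to grow larger to cut. Three preps would reproduce either bias. I can't say that your protein will be damaged, but the present controls could easily miss it.

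So before collecting the main dataset, compare 10%, 20% and 40% labeled protein at 1 µM total, alongside unlabeled protein. At matched radii, time to fission should stay constant, and scaffold intensity at cutting should scale with labeled fraction. Include fully labeled stock too, since consistent exclusion could nearly preserve that scaling. If it cuts poorly or the series drifts, reduce labeling to about one dye per monomer or less and retest.

Once that holds, divide each scaffold's background-subtracted, bleach-corrected intensity by single-dye brightness under matching illumination, measured dyes per labeled monomer, and the labeled fraction of 0.2. Track every scaffold, including those that never cut, and fit the probability of cutting in the next frame against current size, radius and scaffold age, since older scaffolds are both bigger and have had longer to act. Report the size giving a 50% chance of cutting within a stated time at each radius, with the spread across preps.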